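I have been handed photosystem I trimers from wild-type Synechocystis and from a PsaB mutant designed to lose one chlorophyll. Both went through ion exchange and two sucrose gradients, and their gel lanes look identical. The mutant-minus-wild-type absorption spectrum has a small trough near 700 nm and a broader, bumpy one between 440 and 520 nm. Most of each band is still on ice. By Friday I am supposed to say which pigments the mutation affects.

My first instinct is to assign both troughs and report that a chlorophyll and a carotene are gone. But that assumes every pigment in the cuvette belongs to the complex. Loose carotenoid can survive two gradients in unequal amounts, and one spare carotene per wild-type monomer would make a trough of roughly 2% of the red maximum, enough to rival my chlorophyll signal.

What would tell me? The gel only reports protein. HPLC counts loose and integral carotenoid together, desalting is unlikely to separate them, and replicates could repeat a strain's carryover. I need to see which trough survives more purification.

1. I will measure aliquots of both bands against matched blanks, at an absorbance near 0.8 at 680 nm.
2. I will dilute the rest twofold in 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. Harsher detergent might strip integral pigments.
3. Both samples will go side by side onto fresh 10–30% sucrose gradients in that buffer, for 12 hours at 240,000 × g in the swinging-bucket rotor.
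4. I will collect both trimer bands and measure as before.
5. I will baseline-correct each spectrum, divide by its 550–750 nm area and multiply by its chlorophyll count per monomer. One fewer in the mutant changes its scale by about 1%.
6. I will subtract wild type from mutant at each stage and overlay the results.

If the carotenoid bumps vanish while the red trough holds, they were loose pigment. If they only shrink, I will spin again to see whether they level off, since there is little evidence that three gradients always suffice. A changing red trough would suggest damage or free chlorophyll.

Only features that keep their shape and size, and exceed the variation between wild-type preparations, go on Friday's list of candidates. Any carotenoid among them still needs confirming by pigment analysis of the repurified material or by a structure.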